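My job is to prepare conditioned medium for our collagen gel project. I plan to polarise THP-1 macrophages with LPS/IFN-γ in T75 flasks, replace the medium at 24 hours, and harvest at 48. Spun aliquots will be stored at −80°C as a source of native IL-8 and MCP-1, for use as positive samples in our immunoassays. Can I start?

I will be stimulating cells and then skipping the beginning of their response, so I should ask whether my target will still be there. Worm researchers who inspect chromosomes only at mitosis can overlook a replication enzyme that assembled earlier and then disappeared. Similarly, this medium change removes most M1 TNF-α, IL-1β and IL-18, which can spoil a comparison of subsets on gels.

But a late harvest loses only what is transient. I need IL-8 and MCP-1, and both persist in THP-1 cultures after replacement. Second-day medium will supply them, so I will change the medium, harvest and freeze as written.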